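A non-reducing immunoblot is meant to show how a protein divides between monomers and complexes. After oxidation, though, the monomer band can disappear while most of the protein still runs at that size, probably because a reversible modification blocks antibody binding.

Flow cytometry is meant to count receptors. Yet Siglec-1 holds sugars on its own cell that screen it from the antibody 7-239, so stripping those sugars mimics increased expression. Both methods confuse being reachable with being present.

**Exercise**

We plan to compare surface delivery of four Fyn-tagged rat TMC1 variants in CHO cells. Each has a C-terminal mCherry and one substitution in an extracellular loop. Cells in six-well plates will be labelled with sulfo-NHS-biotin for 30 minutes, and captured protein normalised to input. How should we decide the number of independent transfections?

**Solution**

Here too, signal depends on access, and replication cannot recover unseen molecules. Lysines take the place of the antibody sites, and loop substitutions might cover them, producing a reproducible but false trafficking defect.

Biotinylation largely misses surface mouse TMC1, probably through inaccessible lysines, although human TMC1 labels well. Rat therefore needs checking first. Look for exposed lysines in each variant's model, and require a known surface version to label well above an ER-retained one. Failing that, measure confocal Manders overlap with EGFP-CAAX and confirm by plasma membrane fractionation. Set the number of transfections from the controls' spread in whichever assay proves valid, and count differences within replicate variation as ties.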